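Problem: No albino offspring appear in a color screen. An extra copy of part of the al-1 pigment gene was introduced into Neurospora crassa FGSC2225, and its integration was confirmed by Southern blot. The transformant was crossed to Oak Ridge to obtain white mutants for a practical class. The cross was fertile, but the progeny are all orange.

Move the duplication into a background proven to perform repeat-induced point mutation (RIP). Either transform Oak Ridge directly, or select progeny carrying both the duplication and Oak Ridge's functional rid allele and cross them again.

FGSC2225 (Mauriceville) is a natural rid mutant with little RIP. The process acts before nuclear fusion, and a proficient mate does not rescue this strain, so screening more spores will probably achieve little. The effect on engineered duplications is inferred from native repeats, so confirm the fix by sequencing al-1 in progeny from a small pilot cross.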